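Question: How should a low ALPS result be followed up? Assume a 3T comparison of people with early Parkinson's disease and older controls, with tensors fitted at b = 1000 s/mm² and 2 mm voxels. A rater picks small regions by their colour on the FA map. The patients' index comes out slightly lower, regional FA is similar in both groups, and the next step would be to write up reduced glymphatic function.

The regions were chosen by colour, which shows only the dominant diffusion direction. In such participants, this gives indices around 0.1 above those from regions avoiding very unequal radial diffusion, and FA barely registers the difference. Sparse left–right fibres might be responsible, so a lower index need not mean poorer clearance.

Duplicate each colour map and blacken voxels where λ2/λ3, the middle eigenvalue over the smallest, is greater than 1.8. With diagnoses hidden, put 2 × 2 voxel regions in the blue and green tracts bilaterally, level with the lateral ventricle body, on both versions. Stay off black on the duplicate. Count blackened voxels in the ordinary regions for each group, and keep the original analysis if there are hardly any.

Otherwise, run the group comparison both ways, since it can weaken after masking, and fit a multi-fibre model to a few scans, preferably at higher b. Favour the masked result if left–right fibres cluster in the blackened voxels. Failing that, publish it beside the original as a sensitivity analysis.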